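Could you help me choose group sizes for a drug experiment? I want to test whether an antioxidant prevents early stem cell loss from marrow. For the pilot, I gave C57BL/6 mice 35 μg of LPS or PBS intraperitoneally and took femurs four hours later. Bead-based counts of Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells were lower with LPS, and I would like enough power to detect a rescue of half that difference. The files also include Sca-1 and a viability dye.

First establish whether there is any loss to rescue. LPS rapidly lowers CD201 on stem cells, so your gate can show depletion with every cell still present.

Reanalyze the pilot as live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets per femur, tabulating CD201⁺ and CD201⁻ subsets separately. Expect similar totals, although the evidence is slim enough that your own files should decide. If the negatives rise as the positives fall and the total holds, abandon the cell-loss power calculation. Size the experiment around CD201 expression only if preserving it interests you.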